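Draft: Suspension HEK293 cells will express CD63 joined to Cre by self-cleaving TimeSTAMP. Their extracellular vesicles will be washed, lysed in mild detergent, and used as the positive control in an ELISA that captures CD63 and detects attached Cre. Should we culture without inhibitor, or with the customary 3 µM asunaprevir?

Comments: Antibody access to internal Cre might seem a problem, but lysis exposes it. More notable is that a reaction is suppressed during production, and may not recover afterwards. These vesicles, made with drug, stay largely uncleaved despite washing and warming, for unexplained reasons, so free cargo calls for drug-free production. But that trap requires a later step that depends on release, and you have none. Your signal comes from intact fusion, which the inhibitor preserves.

1. Add 3 µM asunaprevir at transfection.
2. Harvest at about 48 hours and purify as usual.
3. Freeze in aliquots, and lyse one for each assay.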